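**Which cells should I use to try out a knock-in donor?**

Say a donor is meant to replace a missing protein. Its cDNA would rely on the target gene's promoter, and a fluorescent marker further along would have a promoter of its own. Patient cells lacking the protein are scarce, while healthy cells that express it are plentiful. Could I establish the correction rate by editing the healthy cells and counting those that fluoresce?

**Best answer**

Spend some patient cells, and stain them for the protein. Healthy cells already contain it, which can hide a donor that makes none. Fluorescence won't settle the matter either. For SH2D1A in patient T cells, promoterless cDNA plus EFS-driven GFP yields about half green cells with no restoration of SAP, the encoded protein. How widely that applies isn't established, so find out whether your marker would mislead you too.

Give deficient cells the donor with and without nuclease, keeping unedited and healthy controls. Run flow cytometry for marker and protein about five days later.

Matching, nuclease-dependent fractions with healthy protein levels mean you can keep the donor. Similar fluorescence without nuclease suggests unintegrated DNA, so wait and repeat.

If nuclease-dependent fluorescence comes with little protein, sort the positive cells and run digital PCR from outside the homology arm into the cDNA. Improve the targeting if correct junctions are uncommon. Otherwise, try linking the marker through a P2A peptide with no internal promoter, and accept that version once staining agrees with it.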